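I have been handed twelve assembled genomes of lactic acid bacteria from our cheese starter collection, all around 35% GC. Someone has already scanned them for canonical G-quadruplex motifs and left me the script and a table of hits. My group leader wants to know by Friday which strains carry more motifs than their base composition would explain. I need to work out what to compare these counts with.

These hits arise wherever four guanine runs fall close together, and the chance of that climbs steeply with local guanine content. In an AT-rich chromosome, a few G-rich stretches, a kilobase or more long, could supply most of them. If I shuffle whole contigs, I spread those guanines thin and expect too few motifs. Most of my positive calls could come from that choice alone.

So I will cut each contig into non-overlapping 1-kb windows, shuffle each while preserving dinucleotides, and rejoin them in order. I need about 1,000 such genomes per strain, scanned on both strands with the same script. My p-value is (1 + shuffles reaching the observed count)/(1 + all shuffles). The table gets raw counts and log2((observed + 0.5)/(null mean + 0.5)).

I will show whole-contig shuffles for comparison, but the 1-kb result decides. I should also try 200 bp, remembering that such small windows can absorb real signal. Where an excess disappears, I will write that the surrounding sequence shares it, which leaves function an open question.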